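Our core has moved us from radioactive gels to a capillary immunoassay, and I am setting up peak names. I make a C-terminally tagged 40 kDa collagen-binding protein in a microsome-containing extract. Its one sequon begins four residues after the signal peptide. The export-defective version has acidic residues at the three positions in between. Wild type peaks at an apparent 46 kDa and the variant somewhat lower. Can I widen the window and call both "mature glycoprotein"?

The usual approach names peaks from expected size and an intact sequon, but a sequon does not guarantee a glycan. Acidic residues in that gap can stop glycosylation while cleavage proceeds. Wild type can still be glycosylated beside its functional receptor-binding motif, so a wider window could hide a one-glycan difference.

Calibrate with matched proteins, since capillary sizes may differ from gel sizes. Change the acceptor asparagine to glutamine in wild type, in your variant and in a cleavage-blocked construct. Analyze all five with and without proteinase K, quenching it before lysis, and assign only protected peaks to exclude untranslocated precursor.

A variant overlapping both cleavable glutamine standards, below wild type, is cleaved and unglycosylated. One larger than its own glutamine version carries a glycan. If those standards disagree, the uncleaved construct helps distinguish retained signal peptide from charge effects. Finally, add Endo H, which should move only glycosylated peaks.

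Results are mixed across proteins and labs, so check before naming anything. If the glycan is absent, compare motif function in the glutamine background.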